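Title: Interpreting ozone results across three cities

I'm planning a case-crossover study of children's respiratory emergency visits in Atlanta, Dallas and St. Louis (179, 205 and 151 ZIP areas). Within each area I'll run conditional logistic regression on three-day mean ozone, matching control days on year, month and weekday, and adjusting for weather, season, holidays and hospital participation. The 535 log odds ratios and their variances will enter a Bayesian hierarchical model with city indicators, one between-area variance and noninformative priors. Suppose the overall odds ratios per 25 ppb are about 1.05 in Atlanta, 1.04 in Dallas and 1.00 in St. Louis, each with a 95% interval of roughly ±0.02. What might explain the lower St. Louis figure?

A case-crossover analysis compares each child's visit day with nearby control days, so fixed characteristics cannot confound the association, although they can modify its size. Your second stage then gives each city its own mean, weighting each area by the inverse of its sampling variance plus the between-area variance.

Could sharing that variance pull St. Louis down? It affects weights and interval widths, but with city indicators and noninformative priors, each mean still comes from that city's own areas. With 151 or more areas per city, and sampling error likely to dominate the weights, it is very unlikely to create a gap of 0.04–0.05.

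Your intervals imply a standard error of roughly 0.01 per city and 0.014 for a difference. St. Louis is therefore about three standard errors below the others, which makes chance alone an unlikely explanation. Report those posterior contrasts directly.

The association probably is weaker in St. Louis, and the plausible reasons concern exposure and population. Air conditioning, ventilation, time outdoors and the accuracy of ozone estimates determine how closely ambient values track what children breathe. The pollutants accompanying ozone, and its seasonal range, may also differ. So may asthma prevalence, controller medication use, socioeconomic conditions and the share of visits due to asthma as opposed to infection. Three cities cannot distinguish among these, so offer them as hypotheses, noting that the St. Louis interval still allows an increase of about 2% per 25 ppb.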